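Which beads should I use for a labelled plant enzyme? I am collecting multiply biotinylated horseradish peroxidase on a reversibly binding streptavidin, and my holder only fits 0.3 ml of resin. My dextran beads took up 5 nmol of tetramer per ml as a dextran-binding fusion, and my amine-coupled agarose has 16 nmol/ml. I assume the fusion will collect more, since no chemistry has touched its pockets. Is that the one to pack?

Numbers like yours probably arise because anchoring domains and linkers occupy bead surface, so the support fills with relatively few tetramers. Undamaged pockets only partly compensate. With a fixed bed, rank resins by ligand density multiplied by targets bound per ligand. Assuming 1.5 targets per oriented tetramer and 1.0 per amine-coupled tetramer, your dextran holds 7.5 nmol/ml and your agarose holds 16. Pack the agarose and expect about twice the capacity. Those ratios are provisional for peroxidase, so overload a bed and subtract the protein in the flow-through and washes from the input.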